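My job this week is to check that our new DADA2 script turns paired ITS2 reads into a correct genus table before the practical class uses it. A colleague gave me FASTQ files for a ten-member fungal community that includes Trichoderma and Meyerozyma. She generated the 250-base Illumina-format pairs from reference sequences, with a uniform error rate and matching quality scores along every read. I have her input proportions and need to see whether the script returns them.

Those two genera make me pause. On a real Illumina run, their forward reads can turn poor partway through and be lost at filtering or merging, so I would trim with a sliding quality window beforehand. But these reads were simulated with uniform quality. No taxon has a damaged tail, and window trimming has nothing to rescue.

I'll follow the ordinary route of removing primers and read-through, filtering with truncLen=0 and maxEE=c(2,2), denoising, merging and assigning genera. Then I'll set my proportions beside hers and follow up any mismatch.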